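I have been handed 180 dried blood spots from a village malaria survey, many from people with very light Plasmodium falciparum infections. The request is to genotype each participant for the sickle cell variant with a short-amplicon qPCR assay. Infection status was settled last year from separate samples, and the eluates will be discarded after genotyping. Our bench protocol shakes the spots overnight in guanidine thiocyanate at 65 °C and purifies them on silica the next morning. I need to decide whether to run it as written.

Malaria spots and a night in hot guanidine make me pause. That treatment can leave scarce parasite DNA undetectable while human DNA recovery improves, so the host control passes and an infected person is called negative. If I were measuring Plasmodium, I would lyse for only one to two hours and judge the extraction by a weak parasite-positive spot.

However, the sickle variant lies in the human beta-globin gene. Nobody will look for parasites in these eluates, and infection status does not depend on them. The DNA I need is the kind that comes through the long incubation well, and my amplicon is short. A human signal is therefore direct evidence that I have recovered my target.

I will run the protocol as written. The spots go on the shaker this evening, and I will bind, wash and elute tomorrow. Each batch gets a blank spot, and each plate gets known AA, AS and SS controls and a no-template well. I will repeat any sample that amplifies weakly or falls between genotype clusters.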